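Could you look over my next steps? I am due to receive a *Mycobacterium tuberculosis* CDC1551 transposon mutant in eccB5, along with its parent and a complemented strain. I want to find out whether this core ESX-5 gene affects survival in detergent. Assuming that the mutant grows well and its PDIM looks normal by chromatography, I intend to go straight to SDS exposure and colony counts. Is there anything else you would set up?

Set up drug plates first. Mutants like yours can make PDIM yet stay hypersensitive to ampicillin plus clavulanic acid after complementation. The evidence is thin, but it comes from this kind of strain. The cause might be a leaky outer membrane, which could confound your detergent assay.

Verify that complementation restores PE_PGRS secretion, and grow all three strains to an OD600 of 1.0. Spot 5 µl, undiluted and at 10-fold and 100-fold dilutions, on triplicate 7H10 plates with and without 30 µg/ml of each drug. Use both, since the native beta-lactamase could mask a leak. After incubation, the parent should have grown on the drugs and a known leaky control should have failed.

If all three tolerate them, confirm that eccB5 is inactive. If only the mutant suffers, attribute that to the insertion and proceed. If the complemented strain suffers too, treat the background as defective, and sequence or rebuild the mutant. Either way, include all three in the SDS assay and credit eccB5 only with what complementation reverses.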